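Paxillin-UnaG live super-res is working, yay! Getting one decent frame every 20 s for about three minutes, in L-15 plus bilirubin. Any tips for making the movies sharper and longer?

Nice work! I'd add an oxygen scavenger first. UnaG switches off by photo-oxidation, so removing oxygen gives longer blinks with more photons and limits light damage. Swap L-15 for phenol-red-free DMEM with 2% glucose and 75 mM HEPES (pH 8), since the scavenger makes acid. Just before imaging, add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 to 1 µM bilirubin. Low oxygen might alter adhesion turnover, so compare with L-15 at low power.

Then tune bilirubin and laser power together, since bilirubin sets how quickly molecules turn on and the light sets how quickly they turn off. Try half and double your concentration, and keep whichever gives the most well-separated spots.

These should help with sharpness:

- Use TIRF and dim cells, which reduces background from cytoplasmic paxillin.
- Match the exposure to a typical blink, around 150 ms with scavenger at 300 W/cm².
- Use focus lock and correct drift with beads, because sliding adhesions can fool cross-correlation.
- Try multi-emitter fitting in ThunderSTORM, which may let you shorten the window and reduce motion blur.

For longer movies, you can also record for 20 seconds each minute with the laser off between bursts. That spreads the same dose over three times as long and still captures most adhesion turnover, though you'll miss short-lived nascent ones.

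To find what ends your movies, move to a fresh cell when the signal fades. If that is dim too, replace the medium with freshly diluted bilirubin, kept dark and serum-free. If it's bright, your first cell probably ran out of working UnaG, so lower the power. If edges retract or freeze before the signal fades, suspect phototoxicity, so lengthen the gaps and try riboflavin-free medium, since flavin sensitises cells to blue light.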